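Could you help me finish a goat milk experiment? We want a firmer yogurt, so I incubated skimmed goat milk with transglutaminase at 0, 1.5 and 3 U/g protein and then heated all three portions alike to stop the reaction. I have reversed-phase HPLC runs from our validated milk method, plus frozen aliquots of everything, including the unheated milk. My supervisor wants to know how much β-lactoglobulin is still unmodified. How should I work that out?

Thaw those aliquots and run a gel before quoting a figure. After this enzyme has acted, whey peaks can hold steady or grow while the monomers disappear, probably because cross-linked products elute at the same times. Validation on ordinary milk never tested for that. I cannot tell you the size of the bias in goat milk, so check it this way.

First, divide each β-lactoglobulin area by the area in your heated zero-dose sample. Anything above one by more than your repeatability indicates interference. A value close to one settles nothing, since overlap can offset loss.

Next, separate all the samples by non-reducing SDS-PAGE on a 4–20% gradient, alongside milk protein standards. The unheated aliquot will show what heating alone did. If the monomer band weakens as the dose rises, the protein is being modified, however healthy its peak looks.

For a percentage, calibrate the densitometry and calculate 100 × treated monomer ÷ heated control monomer. Until then, give your supervisor the areas and say that preservation is unconfirmed.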